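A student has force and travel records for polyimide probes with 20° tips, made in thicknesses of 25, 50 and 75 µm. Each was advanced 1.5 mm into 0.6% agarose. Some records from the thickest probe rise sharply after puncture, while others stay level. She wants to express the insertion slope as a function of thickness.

Begin with what the sensor adds together. Approximately,

F = cutting force + compression force + friction.

A thin, sharp tip extending a straight crack meets nearly constant cutting resistance, which contributes little slope. A thick tip may instead open conical cracks and push gel ahead of itself. With travel x, penetration d and effective stiffness k, compression contributes roughly k(x − d). With friction f per unit embedded length, the shaft contributes fd. If the tip penetrates r millimeters per millimeter traveled, then

slope ≈ k(1 − r) + fr.

Straight cracks keep r near one. Cones lower it and can multiply the slope by tens or more. Since 75 µm tips may crack either way, regressing on thickness would blend two behaviors.

One slope cannot separate two terms, so each needs its own observation:

1. Film with a crack dye (DiI, 2 mg/mL in ethanol), recording crack shape and penetration.
2. Measure withdrawal force to assess friction or adhesion.
3. Fit slopes separately for each observed mode.

Laboratories disagree about sharp probes, so test this simplified picture against your footage.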